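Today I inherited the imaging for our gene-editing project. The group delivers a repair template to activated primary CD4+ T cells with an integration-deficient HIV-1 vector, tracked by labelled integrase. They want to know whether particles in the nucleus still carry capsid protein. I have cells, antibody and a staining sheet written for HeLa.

Nuclear capsids wear CPSF6, which blocks antibodies, so dimness needn't mean uncoating. PF74 or methanol alone unmasks them in HeLa, but my cells, like SupT1, need both. Every cell type, even macrophages, needs its own pilot.

I'll try 15 µM PF74 for 2 hours, then formaldehyde fixation, then 10 minutes of ice-cold methanol, shortening the pulse if possible. Labs disagree about PF74 erasing spots, so I'll compare nuclear counts with DMSO. Since it can open capsids and move complexes from speckles, I'll measure integrity, DNA exposure and location without it.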